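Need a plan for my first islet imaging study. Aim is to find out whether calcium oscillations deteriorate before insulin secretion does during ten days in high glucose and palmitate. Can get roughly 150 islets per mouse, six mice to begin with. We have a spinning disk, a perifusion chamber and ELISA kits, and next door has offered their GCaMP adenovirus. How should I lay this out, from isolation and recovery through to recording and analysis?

I'd sample matched islets at each time point using a calcium dye. Adenovirus mostly labels the outer cells, and ten days of changing GCaMP expression could confound your timing. Its sustained calcium buffering might also alter the deterioration itself, though that's uncertain in islets. It's better reserved for following individual islets, with secretion checked against untransduced and empty-vector islets in both media.

Recover islets overnight in RPMI with 10% serum and 11 mM glucose. Split each mouse's islets between that medium with matched BSA and 20 to 25 mM glucose with 0.4 to 0.5 mM BSA-complexed palmitate, changing medium every two days. Sample at baseline and days 2, 4, 7 and 10, giving about 15 size-matched islets per group. Stagger isolations and use the first mouse as a pilot.

Image five per group after 45 to 60 minutes in about 4 µM Cal-520 AM. Perifuse at 37°C, recording at 1 Hz with low laser power for 10 minutes in 3 mM glucose and 30 to 40 in 11 mM, then finish with 30 mM KCl.

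Use the other ten for duplicate static secretion assays at the same glucose concentrations, after an hour in low glucose. Report secretion per islet and relative to insulin content, since treatment depletes stores.

Extract oscillation period, amplitude and active fraction, then compare time courses with mouse as the replicate. Define deterioration beforehand and compare effect sizes, because the less noisy assay will otherwise appear to fail first.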